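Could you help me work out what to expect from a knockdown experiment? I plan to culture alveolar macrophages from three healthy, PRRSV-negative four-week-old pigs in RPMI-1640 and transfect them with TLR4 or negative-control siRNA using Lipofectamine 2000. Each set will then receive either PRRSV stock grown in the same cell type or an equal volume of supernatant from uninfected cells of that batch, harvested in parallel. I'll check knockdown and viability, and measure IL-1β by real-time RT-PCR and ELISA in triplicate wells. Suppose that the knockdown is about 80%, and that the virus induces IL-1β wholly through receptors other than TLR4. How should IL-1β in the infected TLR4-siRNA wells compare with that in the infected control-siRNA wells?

Let's draw two routes to IL-1β, one from the virus and one from everything else in the well. By our assumption, the viral route bypasses TLR4, so any difference would have to come from the second route or from the transfection.

First, we have a crude inoculum. Endotoxin from shared reagents would also be in the matched supernatant, so we would see its direct effect in the mock wells. However, infected macrophages die and release material such as HMGB1, which can stimulate TLR4 and which the mock would not match. To change our answer, this would have to supply a substantial share of the stimulus. Such material is generally a weak agonist and is diluted on inoculation, while the virus goes on replicating, so a small contribution is more likely. Any IL-1β carried over in the stock enters both infected groups equally and cannot itself appear in the RT-PCR.

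Second, Lipofectamine and siRNA can stress or activate primary macrophages, altering their susceptibility to infection. Both groups get that treatment, though, so we would need a sizeable sequence-specific effect. Nothing here suggests one, and the viability and mock readings would reveal marked toxicity or activation.

We should therefore expect about the same IL-1β mRNA and protein in the infected TLR4-siRNA and control-siRNA wells, a ratio near one within each pig, with both above their mock wells. The 80% knockdown should produce no appreciable fall, because it removes a receptor that this response does not use.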